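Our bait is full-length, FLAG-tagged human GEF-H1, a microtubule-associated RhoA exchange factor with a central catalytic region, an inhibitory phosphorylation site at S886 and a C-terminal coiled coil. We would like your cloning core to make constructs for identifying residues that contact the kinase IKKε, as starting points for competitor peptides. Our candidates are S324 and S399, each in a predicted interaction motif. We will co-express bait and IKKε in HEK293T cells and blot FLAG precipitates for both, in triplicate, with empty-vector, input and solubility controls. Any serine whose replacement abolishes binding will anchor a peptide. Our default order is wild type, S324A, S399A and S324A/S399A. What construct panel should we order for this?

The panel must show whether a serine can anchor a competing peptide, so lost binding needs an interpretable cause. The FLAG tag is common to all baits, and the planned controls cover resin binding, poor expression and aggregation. Full-length bait also carries the inhibitory site S886, whose phosphorylation is set by the cell and need not be equal across mutants. Could a substitution abolish binding by pushing GEF-H1 into its inhibited state? Such a protein could be well expressed and soluble, giving the same blot as a true contact mutant and sending the peptide work to the wrong sequence. Making S886 unphosphorylatable separates these explanations, since that should relieve inhibition but cannot replace a missing contact.

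The design follows from logic, but whether these particular mutants behave so is known only through experiment. S399A tends to raise S886 phosphorylation strongly and lose IKKε, S324A does both more mildly, and adding S886A restores binding. The evidence is largely qualitative and the reason for the rise is unknown.

The order should be six constructs: wild type, S324A, S399A, S886A, S324A/S886A and S399A/S886A. The S324A/S399A mutant can wait, since it would need its own S886A partner. Blot the precipitates for phospho-S886, normalised to FLAG, and compare each double mutant with S886A alone, because lifting inhibition may itself increase binding. A serine should anchor a trial peptide only if its replacement abolishes binding on both backgrounds.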